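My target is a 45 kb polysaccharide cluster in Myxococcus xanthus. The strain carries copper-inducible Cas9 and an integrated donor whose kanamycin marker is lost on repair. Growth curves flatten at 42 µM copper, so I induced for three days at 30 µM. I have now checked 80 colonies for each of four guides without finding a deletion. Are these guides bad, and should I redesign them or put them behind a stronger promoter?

Change the Cas9 induction before rebuilding anything. Your curves measure tolerance of continuous expression, but cells can survive several times that copper level for a generation and recover on plates. At 30 µM, weaker guides may have had too little Cas9. Also, zero in 80 only puts their frequencies below about 4%.

1. Grow each strain with selection and without added copper for about 48 hours at 30 °C.
2. Wash, then incubate for four hours in fresh medium with 210 µM copper and no kanamycin. This is five times your arresting level and well below the roughly 500 µM that wild type tolerates.
3. Plate in soft agar without copper or kanamycin for five to seven days.
4. Patch about 300 colonies per guide with and without kanamycin, which gives a 95% chance of catching a 1% event.
5. Confirm sensitive colonies by PCR from outside the homology arms and by sequencing.

The evidence for these settings is thin, so compare survival and deletions at a few pulse doses, 30 µM and no copper. If a guide still fails, replace it, remembering that extra Cas9 cannot fix poor repair.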